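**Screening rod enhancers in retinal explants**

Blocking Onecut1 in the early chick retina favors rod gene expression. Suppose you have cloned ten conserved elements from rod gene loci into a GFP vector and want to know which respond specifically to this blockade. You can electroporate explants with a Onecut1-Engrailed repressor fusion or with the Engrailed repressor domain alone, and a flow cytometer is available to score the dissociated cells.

Put an enhancer from an unrelated retinal cell type through both treatments, and accept only elements whose fold change clearly exceeds its own. The fusion can boost many enhancers about 2- to 4-fold, perhaps through nonspecific activation or increased differentiation. Simply testing fusion against repressor alone counts that general boost as a discovery.

1. Choose the reference first. A bipolar-cell enhancer is one option, and several references are better than one. Clone it into your GFP vector and verify that it labels enough cells to count on harvest day. Do not use it if Onecut1 specifically regulates the element or its cell type.
2. Add a rhodopsin promoter, which should rise, and a Onecut1-dependent Thrb enhancer, which should fall. Include the enhancerless vector to assess leakiness. It cannot replace the reference, because it may label almost no cells under either treatment.
3. Electroporate each reporter with a constitutive marker and each effector in turn. Use about four retinas per combination, then repeat the whole experiment independently.
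4. Score GFP-positive cells as a percentage of marker-positive cells. Divide the fusion mean by the repressor-only mean to obtain each reporter's fold change, F.
5. Compute S = F(element) / F(reference). An element that triples when the reference also triples has S = 1 and is indistinguishable from background, however small its p-value.
6. Require a significant rise and an S clearly above 1 in both experiments. To formalize this, fit a reporter-by-effector interaction to log percentages and require the multiplicity-adjusted interval for S to sit above 1.
7. Examine the percentages themselves. A high starting value leaves little room to rise, while a tiny one makes F erratic.
8. Confirm activity in rods with a second-color rod reporter. Overlap alone is not proof of specific induction, since enhancers shared by rods and cones also overlap.

The quoted background is thinly documented and not every enhancer shows it, so measure yours. It may conceal small true responses, and an element that exceeds it may still be regulated indirectly.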